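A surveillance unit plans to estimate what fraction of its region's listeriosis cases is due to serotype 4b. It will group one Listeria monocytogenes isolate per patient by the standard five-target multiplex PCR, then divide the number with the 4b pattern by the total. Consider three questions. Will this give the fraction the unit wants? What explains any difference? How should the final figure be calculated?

**Will it give the right fraction?** It may run low. Serotype 4b strains of sequence type (ST) 782, part of hypervirulent clonal complex 2, give an ordinary 1/2b profile, as do some 1/2a strains. The proportion of 1/2b profiles affected is unsettled.

**What explains the difference?** The gene content is known. ST782 lacks LMOf2365_1900, while the misread 1/2a strains lack lmo0737 and carry LMOf2365_2059. Markers can be gained or lost, but retyping an isolate won't reveal how its mismatch arose. That history doesn't change what to do. The bands are accurate, so any rerun of these targets, including by computer, repeats the mistake.

**How should the figure be calculated?** Accept 1/2b profiles from isolates independently placed in an established 1/2b clone, such as ST5. Resolve the others with O and H antisera, or by core-genome multilocus sequence typing alongside references of known serotype. Add the newly identified 4b isolates to those with the full 4b pattern, divide by all cases, and list any unconfirmed 1/2b profiles separately.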